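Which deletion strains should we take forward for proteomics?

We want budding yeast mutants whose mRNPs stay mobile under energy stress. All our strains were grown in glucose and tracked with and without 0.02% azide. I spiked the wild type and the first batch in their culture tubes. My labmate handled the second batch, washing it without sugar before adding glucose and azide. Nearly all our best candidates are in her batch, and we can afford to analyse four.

Best answer: Tracks like these reflect both the strain and the way azide reached it. Even wild-type mRNPs keep around two thirds of their mobility if the cells are washed first, compared with around one third if they are spiked. Milder cytosolic acidification is the suspected reason. Her whole batch could therefore look resistant without any help from the deletions. Hold the proteomics order. Retest the candidates alongside wild type using a single delivery procedure, and rank them by K(azide)/K(untreated), where K is the diffusion coefficient. Include wild type handled both ways to see how large your batch effect is.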